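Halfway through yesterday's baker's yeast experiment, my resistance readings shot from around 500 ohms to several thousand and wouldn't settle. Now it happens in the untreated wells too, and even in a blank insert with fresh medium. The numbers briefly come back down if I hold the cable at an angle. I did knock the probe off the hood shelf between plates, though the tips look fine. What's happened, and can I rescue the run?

The fall almost certainly broke a wire inside the probe cable, probably where it enters the handle or plug. High blank readings that change with cable angle rule out the yeast, and the tips can look perfect despite the break. A loose plug or damaged meter socket is less likely.

Reseat the plug, then check the meter with its test resistor (usually 1,000 ohms), gently wiggling the connector. If that reading jumps, the socket probably needs repair. If it's steady, hold the probe still in medium and flex the cable a section at a time. A jump confirms the break, so borrow or order a replacement. Readings taken with the cable held at an angle aren't reliable.

You can probably rescue part of the run. Keep everything measured before the drop and exclude everything after it. If these are Caco-2 cells, don't read any earlier rise as tightening without tracer flux, since live yeast can raise resistance nonspecifically for the first six hours or so. If the cultures aren't overgrown, take a late endpoint with a working, disinfected probe and a new blank. Compare treated wells with untreated ones on the same plate, since changing probes can shift absolute values.

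If you can't get a probe today, save the media, wash the inserts and run a Lucifer yellow or 4 kDa FITC-dextran flux for one to two hours, then fix for ZO-1 staining. That gives you a barrier endpoint, though the missing time points will need a repeat.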